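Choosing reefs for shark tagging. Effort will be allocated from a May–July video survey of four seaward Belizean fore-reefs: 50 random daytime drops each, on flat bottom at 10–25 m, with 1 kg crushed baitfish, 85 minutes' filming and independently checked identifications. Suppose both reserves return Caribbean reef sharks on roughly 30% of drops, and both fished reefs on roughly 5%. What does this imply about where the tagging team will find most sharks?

Let's follow a shark into the tally. It has to meet the bait plume, swim up it, enter the frame and be identified. We end up with about 15 positive drops at each reserve and two or three at each fished reef.

We could lose sharks at the plume or the lens, since currents change how far odour travels and murky water hides distant animals. To explain this gap, though, detection would have to be roughly six times better at both reserves than at both fished reefs. We have the same habitat type, depth range, season, bait and filming time, with 50 random drops spreading each site across local conditions. Attracted sharks also tend to come close to the bait. Modest differences are likely, but a sixfold one that happens to follow protection is not.

At the scoring step, we leave behind extra sharks on the same drop, and we may count one roaming animal on several drops. The first tends to understate the reserves' advantage. The second means we can't turn sightings into a head count, but it happens at all four sites, and a tagging team also depends on how often sharks come to bait.

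So we should expect the team to find most Caribbean reef sharks in the two reserves, and weight effort there if the aim is to tag as many as possible. Baited encounters should be several times more frequent, roughly sixfold on these figures, particularly at similar depths and in the same season.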